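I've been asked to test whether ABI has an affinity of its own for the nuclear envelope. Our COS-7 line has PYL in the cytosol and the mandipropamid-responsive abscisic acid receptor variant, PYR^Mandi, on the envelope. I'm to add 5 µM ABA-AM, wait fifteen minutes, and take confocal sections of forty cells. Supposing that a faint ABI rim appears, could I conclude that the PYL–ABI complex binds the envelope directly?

That inference works by elimination, and the alternative is eliminated only because a mutant is supposed to be unresponsive. Mutations often just weaken a response, leaving enough to matter when the system is pushed. I remember that an overexpressed adrenergic receptor labelled "uncoupled" still produces a considerable calcium signal, probably because so little functioning receptor is needed.

My unresponsive mutant is PYR^Mandi, sitting exactly where the rim would be, and the push is micromolar ligand. I could end up announcing a new targeting property that belongs to our own anchor.

So the rim wouldn't establish direct binding. At 5 µM, ABA-AM causes weak binding of ABI to PYR^Mandi, probably through affinity that survived the engineering, and PYL doesn't compete it all away. Mandipropamid's failure to activate PYL is no reassurance, since the leak goes only in the other direction.

I'll use 200 nM ABA-AM, which still engages PYL but puts off-target binding below 10%. A rim due to cross-talk should fade relative to 5 µM. Since even a small leak could confound a faint signal, I'll claim direct binding only if the rim also appears in cells without PYR^Mandi.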